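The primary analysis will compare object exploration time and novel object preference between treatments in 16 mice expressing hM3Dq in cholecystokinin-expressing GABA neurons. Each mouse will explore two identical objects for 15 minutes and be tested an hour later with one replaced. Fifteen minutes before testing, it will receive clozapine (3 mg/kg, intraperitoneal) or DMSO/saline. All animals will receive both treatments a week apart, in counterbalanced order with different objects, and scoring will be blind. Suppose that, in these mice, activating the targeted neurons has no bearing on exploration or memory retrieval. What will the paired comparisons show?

Follow the mouse through the session. It learns the objects undrugged, so encoding is matched. It then receives clozapine itself, which enters the brain within minutes and is near full effect at testing. Although 3 mg/kg is a routine dose of clozapine-N-oxide, only a small fraction of that compound converts to clozapine. Clozapine activates hM3Dq at roughly 0.1 mg/kg or less, so you are giving about thirty times that.

At this dose it substantially blocks native histamine H1, alpha-1 adrenergic, serotonin and muscarinic receptors, and commonly suppresses movement in mice. Your animal will probably meet the objects drowsy and slow. Counterbalancing and blinding cannot separate this from neuronal activation, because the two always arrive together.

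Preference is a ratio and could survive mild slowing, but with only a few seconds of exploration it becomes unreliable. Muscarinic blockade may also impair performance.

Expect clearly lower exploration time under clozapine even though the targeted neurons are irrelevant. Preference will probably be noisier and may drift towards chance, with some mice exploring too little to score. Use about 0.03 to 0.1 mg/kg after checking locomotion, add receptor-negative littermates receiving both treatments, and test the genotype-by-treatment interaction.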